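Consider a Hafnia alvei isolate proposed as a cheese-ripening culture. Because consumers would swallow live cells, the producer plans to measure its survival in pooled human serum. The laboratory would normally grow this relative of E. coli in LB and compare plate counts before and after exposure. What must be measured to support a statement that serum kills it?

Let R be the colony count after three hours divided by the count at zero. The cells that meet the serum were built in the preceding culture, so an LB experiment measures only R(LB).

To generalize from that number, we must assume that the medium cannot change the verdict. E. coli Nissle 1917 breaks this assumption, with R(LB) far below one and R(M9 glucose) in the dozens. Since survival under one condition is enough to show a capacity to survive, the deciding quantity is the larger of the two ratios.

The reversal is known in Nissle and varies by strain, so for Hafnia these media are the place to start. Check that it grows in M9 with 0.5% glucose and 1 mM thiamine, and shake M9 and LB cultures for 24 hours at 37 °C. Add 25 µL of PBS-washed cells, at 2 × 10⁷ per mL, to 75 µL of serum and hold it static at 37 °C. Confirm that Nissle reverses in parallel.

Report killing only if both cultures die, and flag potential resistance if either persists or multiplies.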